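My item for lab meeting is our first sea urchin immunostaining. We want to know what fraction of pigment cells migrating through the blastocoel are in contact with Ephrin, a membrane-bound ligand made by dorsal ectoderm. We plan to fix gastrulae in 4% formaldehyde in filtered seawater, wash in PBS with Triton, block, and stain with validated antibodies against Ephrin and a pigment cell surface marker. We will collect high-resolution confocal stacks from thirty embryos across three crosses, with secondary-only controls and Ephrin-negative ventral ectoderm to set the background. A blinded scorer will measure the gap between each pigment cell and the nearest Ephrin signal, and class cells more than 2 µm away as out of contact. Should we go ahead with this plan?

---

I want a measured gap to mean that a cell was not touching Ephrin in the living embryo. What else could leave that gap? Scorer bias is handled by blinding, background by the secondary-only controls and ventral ectoderm, and an odd batch by the three crosses. Good confocal stacks can resolve 2 µm. Our marker labels the cell surface, so I should be measuring from the cell's true edge.

That assumes the edge survives preparation. I know that sea urchin mesenchyme cells extend thin filopodia across the blastocoel, often far longer than 2 µm, and that ectodermal cells can make protrusions too. A membrane-bound ligand could therefore touch a cell whose body lies well away from the ectoderm. Such fine processes often survive formaldehyde poorly, and Triton extracts the membrane that makes up much of them.

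If they break or retract, a cell that was in contact will look exactly like one that never was. Cell bodies would still stain beautifully, our controls would pass, and all thirty embryos would agree because they share the same treatment. Antibody validation says nothing about this. Widening the cutoff would not help either, since it would merely count more nearby cells without showing contact.

I don't know that our protocol destroys these processes, but I think the risk is substantial, and it would bias the very fraction we want downwards. Seeing a few in fixed embryos would not tell me how many were lost. I need a living reference.

So I will propose a small pilot before the full collection. We will image gastrulae expressing a membrane fluorescent label, recognise pigment cells by their granules, and compare the number and reach of processes between them and the ectoderm before and after the complete staining procedure. If the processes survive, we go ahead, measuring from their tips. If they do not, we adjust the preparation, starting with a little glutaraldehyde and less detergent, until it matches the live view while retaining staining. Until then, I won't score any cell as out of contact.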